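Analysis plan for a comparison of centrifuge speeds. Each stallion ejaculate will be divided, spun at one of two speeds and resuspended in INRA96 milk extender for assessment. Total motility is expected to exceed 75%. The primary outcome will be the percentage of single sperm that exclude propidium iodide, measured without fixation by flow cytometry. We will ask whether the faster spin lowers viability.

A hasty reading would dismiss these values as undercounts merely because the sperm are highly motile. Live staining does put stallion sperm viability around 20–30 percentage points below motility when vigorous cells are in Hanks' solution with lactate, pyruvate and albumin. Our samples will be assessed in INRA96, where that discrepancy is absent, so fixation and dispersal are unnecessary. We will use the live-stained percentages as measured and report the mean within-ejaculate difference between speeds with its confidence interval.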